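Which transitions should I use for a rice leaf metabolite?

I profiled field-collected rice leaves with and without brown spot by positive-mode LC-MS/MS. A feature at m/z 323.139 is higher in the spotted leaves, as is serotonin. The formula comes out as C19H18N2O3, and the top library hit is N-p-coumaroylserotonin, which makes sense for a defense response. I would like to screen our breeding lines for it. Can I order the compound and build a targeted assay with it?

Signals like yours arise when a plant joins an aromatic acid to an amine. The precursor mass reports only the total of the two halves. In the collision cell, the amide bond breaks and releases an acyl ion, which tells you how the atoms were divided. Several pairings add up to your mass:

| Acyl ion | 323.139 minus acyl ion | Pairing |
|---|---|---|
| 131.049 | 192.090 | Cinnamoyl and oxygenated serotonin or an isomer |
| 147.044 | 176.095 | Coumaroyl and serotonin |
| 163.039 | 160.100 | Caffeoyl and tryptamine |

Your library hit may be right, but its score and the serotonin increase cannot prove it. Beer from Fusarium culmorum-infected barley malt can show both clues while its 323 feature gives 131.050 rather than 147.044, meaning that the oxygen belongs to the amine half. An assay tuned on coumaroylserotonin could miss that compound completely. The evidence there is limited and does not predict what rice makes, so check your leaves as follows.

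1. Before anything else, find which row matches the spectrum from the spotted leaves.
2. Use that acyl ion as your main product ion. Try 103.05 and 77.04 as qualifiers for cinnamoyl, or pick other clear fragments from the leaf spectrum for the other rows. Set collision energies using leaf extract, and retain 323.1 → 147.04 throughout development.
3. Extract the acyl ion across the run to find related amides. For cinnamoyl, a 307.144 precursor giving 131.050 and 177.103 would suggest cinnamoylserotonin.
4. Add authentic coumaroylserotonin to an extract. One enlarged peak with matching fragments supports the hit, whereas a second peak with another acyl ion rules it out.
5. Make sure the transitions coelute with your profiling feature and are higher in spotted than in healthy leaves.

If the standard matches, calibrate with it. Otherwise, keep the name putative and rank your lines by relative response.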